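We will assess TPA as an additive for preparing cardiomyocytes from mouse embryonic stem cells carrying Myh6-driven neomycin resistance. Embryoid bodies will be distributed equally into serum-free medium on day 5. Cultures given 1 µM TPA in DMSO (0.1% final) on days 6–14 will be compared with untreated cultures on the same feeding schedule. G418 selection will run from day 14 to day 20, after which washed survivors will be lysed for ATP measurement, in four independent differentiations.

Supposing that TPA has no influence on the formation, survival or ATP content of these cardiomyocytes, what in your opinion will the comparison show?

I notice that only the treated cultures receive DMSO, which is known to promote cardiac differentiation in some settings. That effect is best established in P19 embryonal carcinoma cells, given roughly 0.5–1% during initial aggregation, and it relies on a sufficient dose reaching uncommitted cells. These embryoid bodies get five to ten times less, starting on day 6, when cardiac specification is largely under way. To mislead, the solvent would have to shift yield beyond the considerable variation between differentiations, which I think unlikely at this dose and stage.

Then I consider the readout. ATP assays were developed on fairly uniform cultures, and they rely on the signal coming from the cells of interest, with similar ATP per cell. Embryoid bodies are mixed, and TPA could alter the non-cardiac population. However, Myh6-driven resistance and six days of G418 should remove most of those cells, while washing removes released ATP. Survivors sheltered within aggregates would have to be both numerous and unequal between groups to matter, and I expect them to be a minor fraction. ATP per cardiomyocyte is unchanged by your assumption.

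I therefore expect about the same ATP signal in treated and untreated cultures, with a ratio near one and no consistent difference across the four differentiations. A 0.1% DMSO control would make attribution cleaner if a difference appeared, but its absence does not change my prediction.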